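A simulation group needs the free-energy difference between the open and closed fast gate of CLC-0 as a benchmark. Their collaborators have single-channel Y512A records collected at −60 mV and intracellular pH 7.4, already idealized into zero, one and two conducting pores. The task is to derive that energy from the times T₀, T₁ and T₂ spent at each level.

First discard every zero-current event longer than about five fast closed-time constants, around 50 ms, together with its flanking transitions. Obtain that constant, τ₀, from the initial slope of a semilog survival plot of zero-current dwells.

The reason is that silence has two sources. Either both fast gates are shut, or the shared slow gate is. In Y512A the latter remains common, and episodes below 200 ms overlap the fast distribution's tail, escaping removal by eye.

In the cleaned record, the pores accumulate open time T₁ + 2T₂ and closed time 2T₀ + T₁. Their ratio is the equilibrium constant, so:

ΔG = −RT ln[(T₁ + 2T₂)/(2T₀ + T₁)]

Here RT is the molar thermal energy. Inactivation inflates only the denominator. For a true open probability of 0.6, leaving 10% inactivated time changes the calculated ΔG from −0.41RT to −0.16RT, erasing over half its magnitude.

The cutoff is conventional and misses the briefest inactivations, so report ΔG across 4τ₀ to 10τ₀. C212S, which inactivates much less, would provide a cleaner benchmark.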